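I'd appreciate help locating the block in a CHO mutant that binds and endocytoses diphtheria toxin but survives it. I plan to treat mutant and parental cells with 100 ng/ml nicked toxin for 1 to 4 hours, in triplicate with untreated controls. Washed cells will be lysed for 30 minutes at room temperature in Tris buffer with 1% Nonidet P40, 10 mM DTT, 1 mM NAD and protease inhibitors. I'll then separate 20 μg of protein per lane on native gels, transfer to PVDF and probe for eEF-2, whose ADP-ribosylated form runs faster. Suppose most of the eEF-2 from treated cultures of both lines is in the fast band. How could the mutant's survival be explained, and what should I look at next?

Let's suppose we conclude that toxin reaches the mutant's cytosol and modifies eEF-2, and that this later proves wrong. Our untreated cells gave the slow band and our treated parents gave the fast one, so what did we miss? Neither control tells us when the modification happened.

Working backwards, we reach the lysis step. We know the mutant endocytoses toxin, and washing cannot remove that pool. Nonidet P40 opens the vesicles, DTT releases the active A fragment from nicked toxin, and we supply 1 mM NAD, its substrate. We then leave it with eEF-2 for 30 minutes at room temperature, protected from proteases. We have assembled an ADP-ribosylation reaction.

Could it convert most of the eEF-2? As a rough estimate, a thousand retained toxin molecules per cell, each turning over tens of times a minute, could modify around a million molecules, the same order as the cell's eEF-2 pool. Dilution will slow this, but substantial conversion is quite credible. The alternative requires cells to survive with most of an essential elongation factor inactivated, which is much harder to explain. An eEF-2 or diphthamide defect that prevents modification also fits poorly, since that protein would remain in the slow band.

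Our likeliest reading is that the mutant's eEF-2 was modified after lysis, and that it survives because internalised toxin fails to reach the cytosol. We should repeat with rapid, ice-cold lysis without NAD or DTT, adding tagged, modifiable eEF-2 to reveal any residual activity, and measure amino acid incorporation in intact cells. We expect the mutant to keep translating and retain the slow band, while the parent shuts down and still shifts. Then we can bind toxin in the cold and pulse at about pH 5 to drive entry through the plasma membrane. Restored sensitivity would point to defective endosomal acidification or trafficking, whereas continued resistance would point to translocation or release of the A fragment.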